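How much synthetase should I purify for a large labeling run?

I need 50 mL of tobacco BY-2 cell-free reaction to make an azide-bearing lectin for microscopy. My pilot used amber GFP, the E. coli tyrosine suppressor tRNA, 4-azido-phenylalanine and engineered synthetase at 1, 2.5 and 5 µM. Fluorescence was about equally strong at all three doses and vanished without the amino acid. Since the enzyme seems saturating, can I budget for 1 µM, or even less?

Budgeting from that plateau could have you purifying an enzyme that adds nothing. In BY-2 lysate, your azide and tRNA can produce reporter without engineered synthetase, apparently because host enzymes charge the tRNA. That signal also vanishes without the amino acid. Your enzyme could be saturating, inactive or masked, and your titration lacks the zero point needed to start distinguishing these.

1. Repeat the pilot in replicate with complete reactions (C) and reactions missing only synthetase (H). Also include an analogue omission, a template-free blank and amber-free GFP (R). Start with 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM enzyme.

2. Use purified enzyme. Carrying over lysate that is still expressing it can cost nearly all your yield, probably through competition for expression machinery.

3. Subtract the blank throughout. Total suppression is C/R, host-only suppression is H/R, and the benefit of each dose is (C − H)/R. This is not the fraction of product your enzyme charged, since the routes share tRNA and ribosomes.

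4. Consider the enzyme useful only where C reliably beats H. If both are close to R, cut the analogue or tRNA and titrate again, including zero.

5. Cross-check activity with O-propargyl-tyrosine if your variant accepts it, giving it its own omission controls.

6. Confirm incorporation in the lectin by click labeling, and use mass spectrometry to check the position. Neither identifies the charging enzyme.

Now you can budget. If enzyme improves yield, choose the lowest dose giving the full gain and confirm it in a small lectin reaction. Each 1 µM requires 50 nmol for 50 mL. If the lysate alone makes enough, you may need no enzyme, provided the azide appears only at the intended site. Evidence for host charging is sparse and the enzyme responsible is unidentified, so run these checks in the lysate lot you will use for production.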